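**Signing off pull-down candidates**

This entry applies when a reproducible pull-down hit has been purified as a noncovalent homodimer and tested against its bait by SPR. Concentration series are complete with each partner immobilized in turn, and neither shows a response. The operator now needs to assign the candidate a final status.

1. Withhold rejection, because both orientations conceal the dimer interface.
2. Amine-couple the candidate lightly to favor single tethers, and record its response.
3. Apply 10 mM glycine for 30–60 seconds, stepping from pH 3 toward 2, to release untethered subunits.
4. Restore buffer and verify that the immobilized response halves, since negatives are otherwise inconclusive.
5. Reinject bait at 0.05–25 µM with unrelated-protein controls, because acid can cause stickiness.
6. Retain specific, concentration-dependent binders. Reject candidates whose verified monomers also fail, since both forms have now been tested.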